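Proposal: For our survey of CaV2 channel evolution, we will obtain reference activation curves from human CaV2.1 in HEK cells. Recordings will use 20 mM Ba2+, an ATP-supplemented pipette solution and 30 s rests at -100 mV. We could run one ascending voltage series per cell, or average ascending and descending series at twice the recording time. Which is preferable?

Review: Rundown from ATP washout is the familiar objection, but your pipette solution already addresses it. A one-way series also invites the question of carryover, because a response depleted by earlier stimuli understates the final points.

The relative from Trichoplax suffers exactly this. Its Ba2+ currents wane over successive pulses despite 60 s rests at -100 mV, spoiling the curve unless 50 ms at -200 mV immediately precedes each step.

Although unexplained, that decay requires a susceptible channel as well as Ba2+. Yours is human CaV2.1, on which that prepulse has no effect in either Ba2+ or Ca2+, so there is no such decay to correct. Take the single ascending series, with ordinary steps, and spend the time saved on more cells.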